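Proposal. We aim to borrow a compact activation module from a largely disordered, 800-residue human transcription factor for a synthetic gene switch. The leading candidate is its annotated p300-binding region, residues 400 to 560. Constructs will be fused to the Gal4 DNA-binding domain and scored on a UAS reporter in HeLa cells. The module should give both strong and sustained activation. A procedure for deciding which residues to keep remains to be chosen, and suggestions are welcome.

Review. Background from the cells' own copy of the factor needn't trouble you, since the reporter is addressed through Gal4 sites.

The harder matter is choosing a part for use alone from its behaviour within a whole. The tempting test is to drop the candidate and see whether function goes with it. Yet a sizeable internal loss can also silence the sequence bordering it, while the protein accumulates and performs normally elsewhere. A fusion missing 400 to 560 could thus bind DNA and fail to activate although the real module begins at 570. You would carry the wrong piece into your switch, and perhaps try to improve it by strengthening p300 binding.

Select the module by two converging routes. Trim one isoform stepwise from either end to find the smallest active fusion, including fragments that omit the annotated region entirely, and compare their levels through a common tag. Separately, scan the full protein across that region and both borders with abutting deletions of 10 to 25 residues, subdividing those that lose activity. The stretch required there should fall inside your smallest fragment.

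Before finalising the design, exchange each required stretch for unrelated, neutral sequences of identical length but different composition, and score strength and duration separately. Where a property survives, the stretch probably sets a distance for it, so preserve that length. Where either property is lost, keep the native sequence.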